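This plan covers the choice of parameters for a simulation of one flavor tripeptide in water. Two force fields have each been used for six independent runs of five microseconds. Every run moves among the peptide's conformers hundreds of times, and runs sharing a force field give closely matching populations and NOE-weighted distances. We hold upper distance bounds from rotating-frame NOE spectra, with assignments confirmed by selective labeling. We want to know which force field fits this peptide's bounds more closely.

Each run will be scored separately, and the two groups of scores will be compared directly.

Separate scoring overstates violations when runs remain in different conformations, so that none represents the ensemble in the sample tube. Such runs must be pooled first. Here, every run repeatedly visits the same conformers in the same proportions and yields nearly the same effective distances. Pooling would leave the scores essentially unchanged.

For each restraint in each run, we will compute R = ⟨r^−6⟩^(−1/6), since the trajectories are far longer than the tumbling time. Pseudoatom corrections will be applied once where needed. The run's score will be the sum of max(0, R − upper bound) divided by the number of restraints. We will report the difference between force-field means with a Welch 95% confidence interval, alongside a list of the largest violations.

Variation between molecules would matter for a general ranking, which would call for many systems, several metrics and a mixed-effects model. Our conclusion concerns these bounds on this peptide, so variation between runs supplies the appropriate sampling uncertainty.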